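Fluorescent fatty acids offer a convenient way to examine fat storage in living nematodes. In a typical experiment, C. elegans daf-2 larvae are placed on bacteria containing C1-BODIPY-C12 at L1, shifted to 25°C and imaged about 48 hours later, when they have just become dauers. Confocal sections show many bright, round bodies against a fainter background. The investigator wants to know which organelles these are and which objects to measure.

The identity of the labelled structures depends on developmental stage. In late non-dauer larvae, this dye labels gut granules, which are lysosome-related organelles, brightly and lipid droplets weakly. In newly formed daf-2 dauers, however, the bright bodies are predominantly lipid droplets. Excluding them as gut granules would discard the stores being studied. Triglyceride stockpiling before dauer may explain the difference, but this mechanism is untested.

1. Confirm the stage. Supply dye from L1, because dauers do not feed, and take about 48 hours after the shift as dauer day 0. Match collection times between groups, since droplet size peaks at around 32 hours.
2. Test the assignment at that stage. This is the most important control. Image the same background carrying a mutation that removes gut granules, such as glo-4, with identical labelling and settings. A persistent pattern means that gut granules contribute little. If the bright bodies disappear, they were probably gut granules, and droplets should be measured by fixed staining.
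3. Obtain positive evidence for droplets. Fixed BODIPY or Oil Red O should reproduce the live pattern and any size differences between genotypes. CGI-58::GFP should lie at the surface of bodies labelled with the red dye. ATGL-1::GFP is less dependable, as it leaves droplets when CGI-58 is absent. Labelled bodies should also appear in the floating, triglyceride-rich fraction of an ultracentrifuged lysate.
4. If the checks agree, include the bright bodies in the measurements. Report them as "C1-BODIPY-C12-labelled lipid droplets", stating the stage and labelling method.

The evidence for this assignment is limited and partly qualitative, so claim that most structures are droplets without giving a percentage. Repeat the checks for older dauers, dauers induced by starvation or pheromone, and other vital dyes such as Nile Red. In L4 larvae and adults, continue to suspect that the brightest puncta are gut granules.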